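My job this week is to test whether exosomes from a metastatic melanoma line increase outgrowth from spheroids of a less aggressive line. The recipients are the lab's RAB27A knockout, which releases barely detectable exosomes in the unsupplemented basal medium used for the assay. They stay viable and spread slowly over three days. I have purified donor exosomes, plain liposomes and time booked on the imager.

Outgrowth comes from the cells' basic motility plus whatever stimulation reaches them. When recipients release plenty of exosomes into medium rich in growth factors, that stimulation may be saturating, and an extra dose can appear useless. In that case I would lower secretion with a tolerated dose of GW4869 and look for rescue by donor exosomes.

These recipients, though, release almost none, and their medium has no supplements. The background that could mask a response is already missing. GW4869 would have little secretion to suppress and would disturb ceramide metabolism for no benefit. Straight addition is the right test.

I'll give spheroids either donor exosomes at 10 µg/mL protein or liposomes, at plating and again at 48 hours. I'll photograph them daily for three days, divide each area by its initial value, and compare the groups across independent experiments. A proliferation measurement will help separate movement from growth. If the treated spheroids spread further without extra division, I'll report that donor exosomes promote migration in this line under these conditions.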